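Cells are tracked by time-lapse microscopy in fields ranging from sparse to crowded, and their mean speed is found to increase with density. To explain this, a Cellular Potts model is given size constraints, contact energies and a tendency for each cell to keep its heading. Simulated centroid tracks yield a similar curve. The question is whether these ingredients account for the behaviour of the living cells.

Start from what is measured. A model cell is a set of N pixels sharing a label. Its centroid is r = Σxᵢ/N, and its speed is |r(t+Δt) − r(t)|/Δt. Neither expression requires the pixels to touch.

The energy does not require it either. The area term counts pixels, and the perimeter term charges a finite price for extra boundary. Propulsion can pay that price, so an obstructed cell may advance in pieces through its neighbours. Obstruction grows with density, so the resulting excess speed can grow too.

Two tests follow. First, measure the fraction of labels with multiple connected components at each density, respecting periodic boundaries. Second, forbid disconnection and repeat the otherwise identical series. If fragmentation and acceleration disappear together, treat the acceleration as artefactual. The slope may even turn negative.

Forbidding moves can also hinder free migration, so check isolated cells and recalibrate if necessary. Passing through neighbours need not straighten paths, so compare persistence with experiment too. This argument does not predict the error's size, which must be measured across plausible propulsion and contact settings.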